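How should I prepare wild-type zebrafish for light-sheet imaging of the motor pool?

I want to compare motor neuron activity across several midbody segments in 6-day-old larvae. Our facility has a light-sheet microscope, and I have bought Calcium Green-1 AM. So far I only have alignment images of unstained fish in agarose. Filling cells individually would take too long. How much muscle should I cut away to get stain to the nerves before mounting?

Leave all of it in place. Dye seems to enter along motor axons within the muscle, so cutting risks interrupting uptake and staining interneurons, whichever microscope follows.

Anesthetize the larva, skin both flanks at midbody, and soak it in about 40 µM dye in Ringer's with Pluronic/DMSO. Give it a whole hour away from light, then rinse, paralyze and mount. Expect most nearby motor neurons to fill, with little sensory labeling. Support for this selectivity is limited and comes from Rhod-2 AM, which you can load into a GFP motor neuron line as a check.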